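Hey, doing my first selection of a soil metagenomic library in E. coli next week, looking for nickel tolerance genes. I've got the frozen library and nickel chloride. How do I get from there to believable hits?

Select at the lowest nickel concentration that reliably stops your empty-vector host, then believe only clones whose tolerance survives retransformation into fresh cells.

This week, find that concentration. Make a filter-sterilised 1 M nickel chloride stock, weighing it in a hood because it is a carcinogen and sensitiser, and collect the waste. Add it to cooled LB agar with the vector antibiotic at 0, 1, 1.5, 2, 2.5, 3, 4 and 5 mM. Plate the empty-vector strain at the density you'll use for selection, since crowding raises apparent tolerance. Stick to one batch of medium, because LB binds nickel variably. Low-phosphate, Tris-buffered minimal medium is an alternative if LB proves inconsistent, but needs its own titration.

Titre the library, then recover an aliquot for about an hour in LB, avoiding overnight growth that skews representation. Plate five to ten times as many cells as there are independent clones, at roughly 100,000 per plate, on your chosen concentration and one step higher. Include empty-vector and no-nickel controls, plus inducer if the vector needs it. Incubate at 37 °C and check daily for three days. If you get a haze, raise the nickel or plate fewer cells. If nothing grows, drop a step or try 30 °C for longer.

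Restreak candidates on nickel, isolate their plasmids or fosmids, and use digests or end sequencing to group siblings. Retransform each unique clone, selecting on antibiotic alone so you don't enrich new host mutants. Compare three independent transformants with the empty vector by spotting tenfold dilutions across a nickel series. Expect that real gains may be only around twofold in MIC.

Finally, sequence the confirmed inserts and find the responsible gene by subcloning or transposon mutagenesis. Keep neighbouring genes together at first, since efflux systems often need several. The strongest evidence is that the gene or operon confers tolerance alone and that disrupting it removes the effect.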